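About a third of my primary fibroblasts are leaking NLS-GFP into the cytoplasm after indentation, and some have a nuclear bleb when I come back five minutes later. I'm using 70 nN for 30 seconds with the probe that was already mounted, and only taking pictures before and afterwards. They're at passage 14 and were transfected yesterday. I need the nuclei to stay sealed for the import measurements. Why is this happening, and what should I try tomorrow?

You're most likely rupturing the nuclear envelope, and my first suspect is the mounted probe. A sharp tip can puncture at far below 70 nN, and even a blunt one can squeeze a nucleus enough to bleb and burst it. Passage 14 and recent transfection may add fragility, but I'd fix the loading first.

Tomorrow, identify the tip and check any saved force curves for sudden drops during approach. Fit and calibrate a 5 to 10 µm bead probe, approach at about 1 µm/s, and try 5, 10, 20 and 40 nN for 30 seconds on roughly ten fresh cells each. If you only have a sharp tip, start near 1 nN.

Image GFP every one to two seconds through contact and withdrawal, then periodically for five minutes. Leakage on loading suggests puncture, a bleb that grows and bursts suggests excess compression, and leakage on withdrawal suggests sticking, which PEG passivation should reduce. Ruptures can reseal and GFP be reimported within minutes, so your snapshots may be undercounting them.

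Choose a force comfortably below the first leakage that still deforms the nucleus. If untouched neighbours also leak, or gentle loads still rupture nuclei, use earlier passage cells with modest expression, 48 hours after transfection. For the import experiments, tagged catalytically inactive cGAS marks rupture sites after resealing, letting you exclude those cells.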